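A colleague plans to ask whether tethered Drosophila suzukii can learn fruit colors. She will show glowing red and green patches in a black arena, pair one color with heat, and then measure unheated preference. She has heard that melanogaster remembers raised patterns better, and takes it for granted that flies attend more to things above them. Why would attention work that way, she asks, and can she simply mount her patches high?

Memory scores come from flies first learning and later acting on it, and height could affect either step. Attention is thus a plausible account, but so is altered expression of memory. In melanogaster on black, color memory is strongest near +20° and almost absent at or below eye level, although flies still avoid heat with low bars. Position on the eye plays a part. Since suzukii may differ, she should level the heads, interleave identical patches at 0° and +20°, compare unheated preference, and adopt the better height after confirming it in new flies.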